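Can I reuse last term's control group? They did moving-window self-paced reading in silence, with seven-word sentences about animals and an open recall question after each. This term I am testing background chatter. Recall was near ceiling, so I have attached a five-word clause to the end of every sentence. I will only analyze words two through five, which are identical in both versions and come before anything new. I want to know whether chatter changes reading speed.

You need a new silent group reading the twelve-word versions. Making sentences longer can itself take about a quarter off reading times for the original words, including early ones, and testing recall every time does not prevent this. That could hide a real slowdown from chatter or make noise appear helpful. Your participants can see from the mask how much is coming, which is a possible but untested explanation. Randomize people to silence or chatter, give everyone the same items and questions, and compare words two through five between those groups.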